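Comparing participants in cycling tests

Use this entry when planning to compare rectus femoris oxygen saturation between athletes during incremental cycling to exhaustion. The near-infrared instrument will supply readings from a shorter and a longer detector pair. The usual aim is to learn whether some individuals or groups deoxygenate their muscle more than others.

1. Measure probe-site fat in all participants; calipers will do. Thicker fat goes with smaller recorded desaturation even in lean athletes.

2. Do this even when the pairs agree, because a bias common to both leaves their agreement intact.

3. Plot desaturation, from light load to exhaustion under one protocol, against thickness. Compare like with like for sex and fitness where possible, since these may also contribute.

4. Where desaturation diminishes with thickness, try matching or statistical adjustment first. Include the plot in every report that attributes a difference to muscle.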